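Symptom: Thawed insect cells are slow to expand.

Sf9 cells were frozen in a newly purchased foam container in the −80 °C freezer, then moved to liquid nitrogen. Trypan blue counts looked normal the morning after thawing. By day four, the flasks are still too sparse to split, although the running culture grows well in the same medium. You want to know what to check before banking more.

Check how fast the vials cooled. Containers sold as 1 °C/min can differ about threefold in cooling time, and injured cells may exclude dye for a day before stalling or dying.

Put a logging probe rated for −80 °C in a vial of freezing medium, load the container normally, and record about four runs. Going from −10 to −40 °C should take roughly 30 minutes. If it is much quicker, add insulation or change containers and measure again. Slow growth has other causes, so confirm the fix against unfrozen cells, counting live and dead cells at 24 and 96 hours.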